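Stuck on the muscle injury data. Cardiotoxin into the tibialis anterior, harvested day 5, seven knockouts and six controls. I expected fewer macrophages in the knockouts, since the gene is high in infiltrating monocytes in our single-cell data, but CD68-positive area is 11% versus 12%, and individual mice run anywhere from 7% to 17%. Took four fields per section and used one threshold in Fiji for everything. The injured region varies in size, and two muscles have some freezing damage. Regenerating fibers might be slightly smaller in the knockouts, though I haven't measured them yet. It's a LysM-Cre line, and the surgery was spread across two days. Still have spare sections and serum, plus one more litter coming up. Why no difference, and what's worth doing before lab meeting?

My best bet is that this measurement can't see the difference I was looking for. With mice ranging from 7% to 17%, four fields mostly reflect how much lesion I happened to sample, and these group sizes would only reveal a large effect. Day 5 is also late for recruitment, since monocytes pour in over days 1 to 3 and a slow start could have caught up. Next comes incomplete deletion, because LysM-Cre is less efficient in monocytes than in mature macrophages. Finally, high expression doesn't mean the gene controls entry. It could affect debris clearance or the switch to repair, leaving numbers unchanged.

Before lab meeting, I'll stain spare sections for CD68, laminin and DAPI, scan whole sections at a comparable mid-belly level, and analyze them blind. I'll express CD68 relative to injured area, defined by central nuclei and necrosis, and check the threshold against a no-primary control. Freezing damage gets masked out, or the muscle excluded if it covers the lesion. Plotting one point per mouse, marked by surgery day and sex, should expose any obvious batch effect.

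Fiber size is the most promising lead, and the same scans will give me minimum Feret diameters for several hundred centrally nucleated fibers per mouse. Embryonic myosin staining and anti-mouse IgG for uncleared necrotic fibers would show whether repair is lagging. Smaller fibers or more necrosis with equal CD68 would point toward macrophage function. The serum can stay frozen, since creatine kinase says little by day 5.

I'll check deletion by qPCR across the floxed exon in sorted monocytes from a spare knockout, before committing the litter. If deletion is good, the whole litter goes to one time point, injured on one day: day 2 flow with counting beads for neutrophils, Ly6C-high monocytes and macrophages per milligram, or day 10 to 14 histology if the fibers really are smaller. If deletion is poor, I'll need another driver, such as Ccr2-CreER.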